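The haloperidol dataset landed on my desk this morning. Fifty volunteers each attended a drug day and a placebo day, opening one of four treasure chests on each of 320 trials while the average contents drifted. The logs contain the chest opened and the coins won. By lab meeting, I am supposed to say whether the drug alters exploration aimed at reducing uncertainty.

I should model the whole choice history, letting haloperidol change both its weight ρ and its update rate α. A one-back bonus mistakes older repetition for shunning uncertainty, so less repetition could cover up less exploration.

Starting each day at zero, every chest's trace becomes (1 − α)H after each trial, plus α if opened. I'll fit P ∝ exp[β(μ + φU + ρH)] hierarchically, with Kalman means μ and drug shifts on β and φ too. For U, I'll count distinct other chests opened since, cross-validating that provisional choice against Kalman uncertainty. The group shift in φ is my answer.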